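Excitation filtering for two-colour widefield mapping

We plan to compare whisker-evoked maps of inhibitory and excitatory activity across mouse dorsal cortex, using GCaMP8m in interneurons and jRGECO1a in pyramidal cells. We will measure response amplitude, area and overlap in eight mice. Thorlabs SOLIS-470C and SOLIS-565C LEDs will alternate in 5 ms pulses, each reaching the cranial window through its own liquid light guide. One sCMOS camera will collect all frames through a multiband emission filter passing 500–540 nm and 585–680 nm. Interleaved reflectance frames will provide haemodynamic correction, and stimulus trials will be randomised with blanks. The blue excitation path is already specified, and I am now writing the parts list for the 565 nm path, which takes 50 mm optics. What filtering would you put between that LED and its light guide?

The SOLIS-565C is much broader than its name suggests. It uses a blue emitter to drive a phosphor, so its output runs from green well into red, with some residual blue. A substantial part falls inside both of your emission bands. That light would scatter off the cortex and pass straight to the camera, where it could swamp jRGECO1a fluorescence and make blood volume changes look like neural responses.

A shortpass alone would remove the red tail but leave the green, which enters through your 500 to 540 nm band. It would also pass the residual blue, exciting GCaMP during the red frame and potentially inflating the overlap you want to measure. Alternating the LEDs cannot help, since all of this comes from one source within one pulse. Nor would I trust haemodynamic correction to remove such a large background.

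Light can also travel backwards. Some 470 nm light reflected from the preparation can enter the other guide and make the unpowered phosphor glow during GCaMP frames. With separate guides I would expect very little, and a filter that blocks blue closes that route anyway.

You therefore need a bandpass that fits inside the gap between 540 and 585 nm. A 40 nm band leaves almost no room for the filter edges, especially as oblique rays shift the passband towards shorter wavelengths and LED light never collimates perfectly. About 25 nm leaves a useful margin and still excites jRGECO1a near its peak. You will discard most of the LED's output, but I would expect enough to remain for 5 ms pulses. I am sure you need blocking on both sides, though the best width depends on your emission filter's actual edges.

I would order one 50 mm hard-coated bandpass centred at about 562 nm and 20 to 25 nm wide, with OD 6 blocking across both emission bands and strong blocking through the blue. Mount it in the collimated beam, before the lens that focuses into the guide. Before the first mouse, image a nonfluorescent diffuse reflector at working power and exposure to confirm that the frames stay close to dark level.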